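A method tuned to one version of its target can report other versions as absent. I've met this twice in today's reading. Searches for paired transcription factor sites look for two copies of the single protein's preferred DNA sequence. At tight spacing one half can prefer different bases, so even the commonest pair can be overlooked.

Likewise, PCR detects papillomavirus integration through the loss of a short stretch of viral DNA. If the viral circle breaks somewhere else, that stretch still amplifies normally and the sample is wrongly scored as having no integration.

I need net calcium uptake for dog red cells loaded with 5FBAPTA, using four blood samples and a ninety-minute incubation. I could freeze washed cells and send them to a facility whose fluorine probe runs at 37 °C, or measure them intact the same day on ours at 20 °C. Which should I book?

Counting only the familiar calcium peak would be my consensus search, or my short PCR target. In human red cells it misses perhaps a third of the chelated calcium, apparently held in a protein-associated complex that is invisible at 20 °C. I suspect dog uptake would read low too.

I'll book the facility, wash in calcium-free saline before freezing, and request relaxed spectra of the thawed lysates at 37 °C. Running one at 20 °C as well should reveal what cooling conceals. If a broad peak near 7.3 ppm appears and grows with ionophore-driven calcium entry, I'll fit it in every sample and count it as calcium-bound.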